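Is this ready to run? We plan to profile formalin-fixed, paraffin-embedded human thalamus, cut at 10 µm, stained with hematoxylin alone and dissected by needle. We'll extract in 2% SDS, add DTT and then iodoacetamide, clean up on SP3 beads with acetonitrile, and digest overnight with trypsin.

You have a stain entering the reactions with your protein, so I considered whether it would interfere. Leftovers can do that, as when a DNA elution buffer reportedly inhibits nanopore library preparation. But the leftover has to be something that harms the reaction.

With hematoxylin and eosin together, reducing and alkylating before clean-up can lose up to 80% of the peptide, probably because of eosin, and washing on the beads first restores the yield. Your sections receive only the nuclear stain, which doesn't cause that loss.

Your usual order is therefore fine. Reduce and alkylate in the lysate, bind at about 70% acetonitrile, wash, and digest with trypsin as planned.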